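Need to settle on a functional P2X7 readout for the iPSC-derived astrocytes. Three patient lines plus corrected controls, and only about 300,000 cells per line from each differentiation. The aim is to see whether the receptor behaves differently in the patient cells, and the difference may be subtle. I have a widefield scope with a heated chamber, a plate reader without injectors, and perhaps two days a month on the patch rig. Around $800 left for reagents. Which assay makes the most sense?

I'd use single-cell calcium imaging on the widefield and save the patch days for confirmation. It needs few cells and separates a change in responder fraction from a change in response size.

1. Plate about 10,000 cells in a central drop on each coated coverslip. Twelve per line leaves over half for patching and expression checks.
2. Load with 2 µM Fura-2 AM for 30 minutes, then wash and rest for 20. Ratios help with subtle differences, but Fluo-4 will do if you lack 340/380 nm excitation.
3. Image at 37°C in magnesium-free saline with 0.5 to 1 mM calcium. Apply 10, 30, 100 or 300 µM BzATP for three minutes, one dose per coverslip, and finish with ionomycin.
4. Repeat the top dose after 15 minutes in 10 µM A-438079. BzATP also activates other P2 receptors, so your readout is the sustained, antagonist-sensitive plateau.
5. Run each patient line beside its corrected control, blinded, across at least three differentiations. Treat differentiations as your replicates.

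Dye, agonist and antagonist in small packs should just fit $800, but get quotes first. Pilot one control line before committing the rest, because functional P2X7 can be low in iPSC-derived astrocytes, and keep maturation age matched.

On the rig, compare BzATP current density and deactivation in the pair that differs most, aiming for 10 to 15 cells per line over several sessions. Patching becomes the better primary assay if you expect a gating change or other receptors swamp the calcium signal.

YO-PRO-1 uptake, imaged at about 2 µM for 20 to 30 minutes, is better if you suspect altered pore formation, as with some C-terminal variants. I'd skip the plate reader, which would miss the early calcium response and average away differences between cells.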